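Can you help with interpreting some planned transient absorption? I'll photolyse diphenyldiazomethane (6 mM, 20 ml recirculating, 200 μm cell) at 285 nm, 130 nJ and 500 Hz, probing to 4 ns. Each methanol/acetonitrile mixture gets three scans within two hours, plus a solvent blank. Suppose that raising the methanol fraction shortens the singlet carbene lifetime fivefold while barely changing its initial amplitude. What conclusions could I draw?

I picture a diazo molecule spending nearly all of its two hours circulating in the dark, with occasional trips through the beam. Is it likely to be used up? The pump delivers 65 µW, or about 0.47 J in total, which is roughly 1.1 µmol of photons against 120 µmol of precursor. Even at unit quantum yield, only about 1% converts. With ordinary flow refreshing the spot, depletion and products are far too minor to explain a fivefold change.

While waiting, could it react with methanol? Acids decompose diphenyldiazomethane readily, but clean neutral methanol does so slowly at room temperature. Extensive loss would also fade the solution and reduce the initial carbene signal, so I expect it to arrive intact.

Once excited, it loses nitrogen and becomes the singlet carbene, which can cross to the triplet or react with methanol. Could faster crossing explain the shortening? Both solvents are polar, and hydrogen bonding preferentially stabilizes the singlet, so a fivefold acceleration by that route seems implausible.

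I would conclude that methanol quenches the singlet after it forms, with little change in its initial yield, assuming similar absorption strength. The total decay rate rises fivefold, so if the other channels stay constant, the added quenching accounts for about 80% of decay in the richer mixture. Reaction towards benzhydryl methyl ether is the likeliest cause. The lifetime alone cannot distinguish protonation from ylide formation or concerted insertion, so I would look for a matching benzhydryl cation rise near 435 nm and plot decay rate against methanol concentration.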